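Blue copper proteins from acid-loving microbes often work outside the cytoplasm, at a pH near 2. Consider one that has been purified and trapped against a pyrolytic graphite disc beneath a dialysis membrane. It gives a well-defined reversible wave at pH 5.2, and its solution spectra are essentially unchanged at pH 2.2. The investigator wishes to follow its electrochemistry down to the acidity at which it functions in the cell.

Each acidification should be planned as though it cannot be undone. Neither habitat nor solution stability guarantees survival on graphite, where a highly charged protein may become distorted and remain adsorbed but silent. This mechanism rests on few observations, and some proteins are unaffected, so the limit must be measured for each protein and surface.

Complete the essential work at pH 5.2. Then make progressively deeper excursions, each with a fresh film and each ending at 5.2. Compute R = final peak area / initial peak area, subtracting baselines, and compare R with that from identical exchanges at constant ph. A clear shortfall marks the limit. Collapsed waves yield no midpoint, and unrecovered films must be replaced. Loss that persists under the membrane and with added salt, despite intact solution spectra, implicates the surface.

Beyond the limit, try preincubating with a surface-tolerant redox partner, trapping both and scanning at about 2 mV/s. Include each protein alone, a non-partner and a redox-inactive variant as controls. The mediated peak demonstrates electron transfer, but its position is not a midpoint potential.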